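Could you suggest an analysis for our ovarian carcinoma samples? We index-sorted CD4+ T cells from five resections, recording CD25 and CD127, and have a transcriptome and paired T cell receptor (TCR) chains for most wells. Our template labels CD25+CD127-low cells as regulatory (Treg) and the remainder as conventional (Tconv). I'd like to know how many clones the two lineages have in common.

In human breast tumors, CD25+ cells that retain CD127 can resemble activated Tregs and take part in much of the clone sharing with them. If that holds in ovarian tumors, your template will score sharing between Treg-like cells as sharing between lineages. The breast evidence is limited, so test it in your tissue.

First, relabel the wells as CD25-negative, CD25+CD127-low or CD25+CD127+. Compare the last group with both others within each tumor. FOXP3, CTLA4, CCR8 and LAYN, with reduced but detectable IL7R, support a Treg-like identity. High CD40LG, TCF7 and ANXA1 without that program support a conventional one. Confirm FOXP3 in the CD127-low gate too.

Next, calculate all three pairwise Morisita–Horn similarities per patient as 2Σpq/(Σp² + Σq²), where p and q are each clone's frequencies in the two groups. List clones present in all three, and sum the within-Treg frequencies of clones shared with each other group. Check whether sort impurity could explain lopsided sharing.

Report Treg versus CD25-negative overlap as your lineage comparison, keeping the template's grouping only as a sensitivity analysis.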